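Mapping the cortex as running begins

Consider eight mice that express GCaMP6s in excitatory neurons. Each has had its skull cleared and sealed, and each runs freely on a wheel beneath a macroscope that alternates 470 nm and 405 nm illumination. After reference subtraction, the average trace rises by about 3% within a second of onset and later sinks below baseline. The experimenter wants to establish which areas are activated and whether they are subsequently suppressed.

This waveform can appear through cleared skull in a mouse with no calcium indicator. Blood absorbs both excitation and emission light, so the image brightens when blood leaves the light path and darkens when it accumulates. Such changes can reach a few percent, enough to exaggerate activation and imitate suppression. Neither the speed of the rise nor the reference subtraction rules them out, since violet light is absorbed differently and samples different depths.

The essential measurement is the same experiment in mice expressing only GFP.

1. Choose the preparation. Where feasible, replace the dorsal skull with glass, which largely eliminates the fast artifact but leaves the slow decline. Existing skull recordings still need controls imaged through skull.
2. Match the GFP mice for surgery, expression pattern, optics, behavior and any drug treatment.
3. Calculate ΔF/F = (F − F0)/F0, where F0 is baseline fluorescence. Apply identical corrections to both groups, align to onset, and compare each area at similar speeds.
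4. Inspect the corrected GFP traces in early and late windows. Any departure from flatness estimates the surviving artifact. A correction fitted to GFP data must be tested on other mice.
5. Subtract the GFP response from the GCaMP response, obtaining intervals by resampling mice and then onsets. Differences in brightness and background make this approximate, so accept only responses clearly beyond the control.
6. Prefer contrasts between cell types or conditions with matched movement, and confirm central findings by two-photon imaging of somata or electrophysiology.

Until then, report that fluorescence rose and fell and that its neural share is undetermined. Running does activate cortex broadly, so part of the rise may well be real.

The evidence for this artifact comes from one laboratory, and its proposed cause, constriction of overlying vessels, is unconfirmed. If 405 nm correction flattens matched GFP traces on your instrument, it is reasonable to use.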